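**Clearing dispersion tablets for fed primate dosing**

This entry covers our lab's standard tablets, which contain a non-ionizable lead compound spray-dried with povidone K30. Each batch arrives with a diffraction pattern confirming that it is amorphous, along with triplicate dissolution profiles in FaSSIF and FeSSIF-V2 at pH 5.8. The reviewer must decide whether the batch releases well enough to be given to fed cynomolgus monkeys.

1. Confirm the carrier on the batch record. Enteric polymers such as HPMCAS-HF need testing across the fed monkey's intestinal range of pH 5–6, because stalled release and crystallization at 5.0–5.5 can reduce and delay absorption.
2. For these povidone tablets, use the supplied profiles. Povidone dissolves regardless of intestinal pH, so extra media would add little.
3. Compare the dissolved concentration with crystalline solubility in each medium, since exceeding it is the dispersion's purpose.
4. Clear the batch if supersaturation is sustained, because the routine test suits this carrier.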